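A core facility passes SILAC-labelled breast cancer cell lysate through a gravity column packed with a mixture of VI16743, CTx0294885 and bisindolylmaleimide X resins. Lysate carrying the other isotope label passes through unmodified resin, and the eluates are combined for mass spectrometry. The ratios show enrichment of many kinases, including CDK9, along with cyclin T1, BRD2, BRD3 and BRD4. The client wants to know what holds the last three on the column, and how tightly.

Treat all three as putative direct binders, probably through their bromodomains, until competition confirms this or shows indirect capture. The reasoning follows from what each signal contains.

A protein's recovered amount is approximately background + direct capture + capture through partners. Unmodified resin estimates the first term. A kinase-inactive analogue cannot replace it, because that analogue may bind bromodomains. The isotope ratio leaves the other two terms unresolved.

Now consider what each route predicts. CDK9 binds broad-spectrum resins itself, so both routes predict its presence. Capture through CDK9 predicts BRD4, which has the C-terminal recruiting motif, but does not predict BRD2 or BRD3, which lack it. Capture through acetyl-lysine pockets predicts all three and requires no obvious acetyl-lysine mimic. Each of these chemically different ligands is also known to enrich the trio. Direct binding is therefore the better default, although that record consists only of enrichment.

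To separate the terms, remove them individually in dose series. Free ligand removes both, proving only specificity. A BET bromodomain inhibitor removes pocket-mediated capture, while MgATP or a selective CDK9 inhibitor removes capture through the kinase. Loss with the BET inhibitor and retention as CDK9 leaves support direct binding. Tracking CDK9 under selective competition supports the partner route.

For affinity, test each resin with its own free ligand in equilibrated batch pulldowns. If the resin captures a fraction f of a protein, simple competition gives EC50 = Kd / (1 − f). A second pulldown on the vehicle flow-through recovers (1 − f) times as much as the first. Hence apparent Kd = EC50 × (second intensity / first intensity).

Finally, confirm the site with BRD4 Y97A and Y390A, which disable the first and second pockets respectively. If a resin engages both, a competitor selective for one will look misleadingly weak, because the other keeps the protein attached.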